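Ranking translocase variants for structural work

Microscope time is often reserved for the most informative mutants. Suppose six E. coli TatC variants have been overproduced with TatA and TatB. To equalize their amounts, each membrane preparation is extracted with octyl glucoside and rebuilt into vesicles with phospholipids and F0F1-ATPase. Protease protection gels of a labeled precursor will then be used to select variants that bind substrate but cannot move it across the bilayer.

Restore MPIase to every preparation before ranking anything. This glycolipid is poorly recovered during reconstitution, even from active membranes, and without it wild-type TatC also looks defective.

Prepare liposomes containing purified E. coli MPIase and dioleoylglycerol at 25% each relative to phospholipid. Let them contribute one fifth of each sample's total phospholipid, giving 5% of each additive. Fuse by three rounds of freezing, thawing and sonication, followed by 0.4 µm extrusion.

Repeat the ATP-driven assay and calculate loading-corrected protected substrate over input. Uncleaved precursor counts, because these vesicles may not remove signal peptides. Subtract the value for vesicles without TatABC, then express each variant relative to wild type.

Select mutants only once wild type clearly exceeds its protonophore and dioleoylglycerol-only controls. That check matters because activity is low and the evidence for supplementation comes from a single laboratory. Finally, establish binding to TatC separately, for example by crosslinking. Cosedimentation is inadequate, as even twin-lysine precursors bind membranes containing MPIase.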